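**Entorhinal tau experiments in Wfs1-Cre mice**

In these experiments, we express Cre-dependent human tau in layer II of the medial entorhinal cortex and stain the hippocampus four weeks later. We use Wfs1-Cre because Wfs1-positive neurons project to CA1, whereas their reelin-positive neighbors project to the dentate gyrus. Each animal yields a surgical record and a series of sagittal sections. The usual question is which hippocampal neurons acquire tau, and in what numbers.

1. **Choose the depth and expected destination together.** At AP −4.85 and ML +3.45 mm from bregma, use DV −3.3 for early Alzheimer-like spread to CA1 and the subiculum. At DV −3.7, expect dentate spread with weaker CA1 labeling. The driver alone does not spare the dentate. Deeper injections may recruit Wfs1-positive stellate cells that join the perforant path, but this is unproven.

2. **Keep delivery constant.** Inject 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. The predictions are tied to these conditions, so recalibrate when age, volume or serotype changes.

3. **Run a reporter pilot at both depths before the main cohort.** Use a Cre-dependent reporter, co-stain for Wfs1 and reelin, and look for axons in CA1 stratum lacunosum and the dentate molecular layer. Existing evidence is slim and supports only the direction of the shift.

4. **Classify every placement blind.** Record its center and ventral extent before viewing the hippocampus, so that the outcome cannot influence the label. Never pool dorsal and ventral animals, because their average blends different destinations.

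5. **Count both subfields.** Sample serial sagittal sections from about 0.9 to 3.2 mm lateral. Accept somata with human tau signal at least double that of negative neurons in the same image, and divide by subfield area. Counting only CA1 would miss tau that went elsewhere.

6. **Calculate CA1 density minus dentate density per animal.** The sign summarizes the destination. It should be positive for dorsal placements and is more tentatively predicted to be negative for ventral ones.

7. **Verify transfer.** Check that tau is largely entorhinal at one week. Use in situ hybridization to detect stray viral expression, because CA1 also expresses Wfs1. The dentate does not, so somatic tau there supports transfer and need not mean that Cre specificity failed.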